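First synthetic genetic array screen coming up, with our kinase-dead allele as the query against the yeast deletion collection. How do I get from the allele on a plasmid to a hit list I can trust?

Integrate the allele at its own locus, screen it beside a matched wild-type control, and trust only hits that survive a fresh cross.

1. Build the query with a linked natMX marker in Y7092, which carries the SGA haploid selection markers. If the plasmid copy has an epitope tag, leave it off, since a tag that is harmless on the wild type may still change a mutant's genetic interactions. Sequence the query and check protein levels (in a separate tagged strain if you have no antibody) and phenotype. Make a marked wild type and a deletion too, since the deletion distinguishes simple loss of function from effects of the inactive protein. If the kinase is essential, use a temperature-sensitive or analog-sensitive allele instead.

2. Pilot one array plate, ideally including known interactors. Then screen at 1536 density with four colonies per deletion, in three independent runs. Hand pinning at 384 also works. Allow about three weeks per run.

3. Mate on YPD for one day, select diploids on G418 (200 µg/ml) and clonNAT (100 µg/ml) for two days, and sporulate for five days at 22°C.

4. Select MATa haploids twice on SD lacking histidine, arginine and lysine, with canavanine and thialysine at 50 µg/ml each. Pin onto the same medium with G418, then with both antibiotics, allowing one to two days per step. Use monosodium glutamate as the nitrogen source, because ammonium sulfate weakens antibiotic selection.

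5. Photograph the plates and score them with SGAtools, correcting for plate and position effects. Start with doubles reproducibly at least 20% smaller or larger than expected from the two singles.

6. Set aside genes within about 50 kb of your kinase, CAN1 or LYP1, along with mating, sporulation and selection pathway mutants. A dip in colony size around your locus is a useful sign that the selection worked.

7. Confirm your best hits by tetrads or random spores, then spot assays. Verify each deletion by PCR and complement the important ones, since collection strains can carry secondary mutations or disrupt neighboring genes.

Freeze two independent query isolates and start each run from the freezer, because a suppressor in the query can spoil the whole screen.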